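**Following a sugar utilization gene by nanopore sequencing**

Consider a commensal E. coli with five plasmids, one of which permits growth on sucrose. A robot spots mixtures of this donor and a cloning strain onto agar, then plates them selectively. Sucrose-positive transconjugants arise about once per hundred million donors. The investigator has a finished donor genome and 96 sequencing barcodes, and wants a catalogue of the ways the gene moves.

Colonies from a very rare transfer reflect the recipient as well as the donor. They may contain fusions or transpositions, and different hosts, even two recA⁻ cloning strains, can yield different products at similar frequencies. Spending every barcode on one host can therefore give flawless assemblies and an incomplete catalogue.

The decisive step comes before sequencing. Choose three counterselectable, sucrose-negative recipients of different lineages, such as DH5α, HB101 and a non-K-12 strain. Grow about four independent donor cultures and have the robot pair each with all three.

Next, assign 20–30 barcodes to each recipient, drawing colonies from across its matings, and score the gene and every replicon. Finding a product of proportion p with 95% probability takes ln(0.05)/ln(1−p) independent colonies, or 29 for a 10% product. That assurance applies only within the sampled host. Keep the catalogues separate, and add a recipient if they conflict.

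Align the assemblies with the donor's plasmids. Modest enlargement with gain of the gene suggests transposition, while two replicons on one molecule indicate fusion. A solitary replicon does not establish self-transfer, since a helper may have stayed behind or been lost.

Then measure mobility. Transform each type of product into the same plasmid-free host, and mate it into both a common recipient and the one that first yielded it. A steep rise, potentially a millionfold, suggests that rearrangement was the bottleneck. Its frequency is approximately the first-round frequency divided by the conjugative plasmid's own transfer frequency. Failure to move suggests that a helper is needed.

Finally, test the original sucrose plasmid alone, with the candidate helper, and with a transfer-defective helper. Movement only with the intact helper demonstrates dependence. Give detection limits for negatives.

The recipient effect has narrow support, no known mechanism and a mixed record across laboratories. Use the separate catalogues to check whether it applies to your donor.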